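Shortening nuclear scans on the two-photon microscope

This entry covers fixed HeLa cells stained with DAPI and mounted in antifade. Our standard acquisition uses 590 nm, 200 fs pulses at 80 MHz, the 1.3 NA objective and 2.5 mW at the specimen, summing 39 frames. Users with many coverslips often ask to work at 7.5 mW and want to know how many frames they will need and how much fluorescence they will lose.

1. Start from a bleaching exponent b of 1–2 and a signal exponent s of 1.7. The cubic rule predicts 27-fold faster fading, but for this preparation expect 3–9-fold.
2. Calculate frames as 39 × 3^(−s), or about six. Bleaching at equal counts changes by 3^(b−s), or 0.5–1.4 times, because fewer frames offset faster fading. Allow for the upper end, and more if signal saturates.
3. Verify these thinly supported estimates in your own mountant, since antifade affects the dye. Fit s from log signal per frame, S, against log power, below any flattening. Return to low power, where recovery distinguishes saturation from bleaching.
4. Record drift-corrected decays on fresh fields at 2.5, 5 and 7.5 mW. Fit initial rates per frame, k. The slope of log k against log power is b.
5. Choose the fastest setting with acceptable k/S, since this is the bleaching cost per photon. With exponential decay, N frames lose 1 − exp(−kN).
6. Inspect images at matched counts, because fading alone does not reveal structural damage. Recalibrate for each wavelength.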